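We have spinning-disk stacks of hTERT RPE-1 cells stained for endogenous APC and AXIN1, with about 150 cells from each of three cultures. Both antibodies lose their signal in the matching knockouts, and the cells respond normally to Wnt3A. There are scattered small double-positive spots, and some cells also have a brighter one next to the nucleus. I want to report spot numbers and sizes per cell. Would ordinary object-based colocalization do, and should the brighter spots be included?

Yes, use ordinary object-based colocalization and include them. A bright perinuclear spot needs special handling in HEK293 and its derivatives, where adenoviral E1B-55k can aggregate endogenous AXIN1, APC, DVL2 and tankyrase. Even there, observations vary between labs and have to be checked by co-staining and knockdown. Your cells are RPE-1, which were immortalized with telomerase and have no E1B-55k, so that cause is absent. Being close to the nucleus is no reason to discard a spot.

Correct the channel alignment, subtract background, and set each threshold using your knockout images. Segment both channels in three dimensions and apply one overlap rule to every cell. Estimate chance overlap by randomizing object positions within the cytoplasm. Then report the count, size, intensity and distance from the nucleus of the double-positive objects, summarizing each culture as one replicate.

Measure the diffuse signal as well, and flag spots at the diffraction limit as unresolved. Call the objects candidate destruction complexes, since colocalization does not demonstrate activity and smaller complexes may escape detection.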